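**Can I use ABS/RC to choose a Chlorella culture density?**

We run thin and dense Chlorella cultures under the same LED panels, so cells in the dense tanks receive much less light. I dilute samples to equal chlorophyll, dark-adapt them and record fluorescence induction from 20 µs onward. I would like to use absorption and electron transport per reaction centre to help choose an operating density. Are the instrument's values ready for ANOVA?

**Best answer**

They need one more calculation. The standard equations treat each photosystem II as isolated, but connected units share excitation, which makes the onset sigmoidal and the computed fluxes too small. Cells acclimated to different light may differ in connectivity, so a density effect could appear from nothing or even point the wrong way.

Take each sample's signals at 50, 100 and 300 µs, at 2 ms (FJ) and at the peak (Fm), and add these spreadsheet columns:

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^0.2
- C = (WE − W)/[VJ × W × (1 − WE)]
- Adjusted flux = standard flux × (1 + C)

Make sure the instrument's fluxes also start from F50, and give every row its own C. Run the ANOVA on both versions and present them together. If C is similar across densities, the adjustment mostly rescales the values.

Dilute suspensions can be noisy at 50–100 µs, so examine those readings. Support for this model is limited and comes from leaves, so see whether pigment content and carbon fixation per absorbed photon back it in your algae.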